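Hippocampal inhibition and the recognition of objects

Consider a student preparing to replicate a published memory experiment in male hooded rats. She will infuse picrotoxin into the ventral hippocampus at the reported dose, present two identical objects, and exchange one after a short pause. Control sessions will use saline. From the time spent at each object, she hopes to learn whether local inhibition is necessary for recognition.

A dose described as subconvulsive still needs testing. In the Lister hooded strain, 100–150 ng per side diminishes sampling and can elicit shakes in most males and seizures in about a tenth. These signs require no aversive stress and arise within 5–30 minutes. If such effects weaken preference, a drug that spares memory could appear to erase it.

Because laboratories obtain different results, the student should begin with a saline-controlled pilot. She scores signs throughout that half hour, measures sampling and line crossings, and computes (novel − familiar)/(novel + familiar). On finding signs or reduced sampling, she tries a lower dose, matches sampling time and measures again. Provided the deficit remains without either confound or hyperactivity, it probably reflects true impairment. Its loss would be ambiguous if the smaller dose also disinhibited less.

A short pause does not guarantee hippocampal independence, since dorsal muscimol at 500 ng per side impairs preference at one minute. She should include it if dependence matters.

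Her replication therefore starts with the pilot, and reports only reduced preference, with confounds specified, while any remain.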